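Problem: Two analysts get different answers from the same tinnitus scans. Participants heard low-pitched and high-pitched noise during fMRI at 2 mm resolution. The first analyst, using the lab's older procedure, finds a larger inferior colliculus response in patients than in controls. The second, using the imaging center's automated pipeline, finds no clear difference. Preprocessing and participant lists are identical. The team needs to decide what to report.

The amplitude of a small nucleus can rest on very few voxels. At this resolution, a template colliculus contains roughly 30, leaving three in its top tenth. Moving the border can replace them, and the effect need not be equal in patients and controls. An increase seen with manual borders and per-condition peaks can thus vanish with a template and a fixed set. Check whether the pipelines differ in these ways, and suspect the border first.

1. Prepare both an atlas-based mask and individual masks drawn with group labels hidden. Record the primary analysis before rerunning, and disclose the results already seen.
2. In each mask, choose the top 10% once by each sound's t-statistic and once by an omnibus F-test of all sounds against baseline. Use the latter for comparing sounds or estimating connectivity, so that the voxels stay the same.
3. Guard against selection bias by adding a whole-mask mean or choosing voxels from independent runs.
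4. Express every result as 100 × mean condition coefficient / mean baseline signal, using the same voxels for both terms.
5. With the sample and statistical model unchanged, list both group means, their difference and its confidence interval for every combination. Compare rows differing only in border, then rows differing only in selection.
6. Calculate manual minus template amplitude for each participant, and compare this between groups. That tests the group-by-method interaction, which one significant and one nonsignificant result cannot establish.
7. Where results diverge, compare mask volume, registration quality and temporal signal-to-noise between groups. Check that the chosen voxels sit inside the nucleus. Generous borders might capture vessels or neighboring tissue, while templates might miss misaligned peaks.

Report a firm difference only when its sign and approximate magnitude persist across borders. Otherwise, describe it as method-dependent. Evidence on this problem is scarce and its cause is unknown, so disagreement does not prove the increase false or the template superior.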